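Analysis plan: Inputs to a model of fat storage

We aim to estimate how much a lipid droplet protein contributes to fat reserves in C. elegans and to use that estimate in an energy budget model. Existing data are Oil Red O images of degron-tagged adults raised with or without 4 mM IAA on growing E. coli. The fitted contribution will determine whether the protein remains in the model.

Fitting will await a staining pilot using both IAA and aqueous potassium naphthaleneacetate (K-NAA), each with vehicle and untagged controls. Their phenotypes can differ without either being generally preferable, so near-zero estimates require checking on both.

Compound and solvent will remain separate factors, even for preparations sharing an active ion. Ethanol-dissolved NAA will not serve as a feeding control: at 4 mM it shares IAA's lawn disadvantage against K-NAA, which could alter fat independently of depletion. Since supporting evidence is scant, we will compare lawns beforehand and equalize food where needed.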